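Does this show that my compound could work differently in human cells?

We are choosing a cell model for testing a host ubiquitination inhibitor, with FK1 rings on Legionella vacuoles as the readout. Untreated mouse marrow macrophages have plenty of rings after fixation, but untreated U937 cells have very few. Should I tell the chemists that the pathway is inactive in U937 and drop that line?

Check detection first, because FK1 also labels the cytosol and can bury real rings. Ordinarily, both cell types can be scored intact, at around 55–80% positive.

Run wild-type and dotA infections in each, imaged identically without saturation. If you can easily tell them apart, keep using intact cells. If glowing cytosol hides wild type, gently break both cell types and stain vacuoles from the postnuclear supernatants. Until then, don't call recruitment reduced.

Labs disagree on whether U937 has this problem, and it is unverified in fly Kc167 cells, so look for yourself.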